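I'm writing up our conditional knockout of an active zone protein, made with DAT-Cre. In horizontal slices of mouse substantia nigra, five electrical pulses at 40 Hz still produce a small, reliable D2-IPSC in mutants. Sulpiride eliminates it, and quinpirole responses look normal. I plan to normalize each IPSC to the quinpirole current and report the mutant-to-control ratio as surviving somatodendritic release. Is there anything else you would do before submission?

I would first remove the contribution from norepinephrine axons. Your pulses recruit them, your knockout leaves them intact, and their transmitter activates D2 receptors, so neither sulpiride nor quinpirole distinguishes them. They contribute a small share in controls but can account for roughly half of a mutant's current. That estimate rests on little evidence, so measure it directly.

In both genotypes, block AMPA, NMDA, GABA-A and GABA-B receptors, wait five minutes after break-in, and deliver your train once a minute. Call the mean of three stable peaks B. Perfuse 1 µM UK14,304 for about eight minutes to engage the axons' inhibitory α2 autoreceptors, and call the new three-peak mean U. Finish with eight minutes of 1 µM idazoxan, looking for a return toward B.

Report 100 × mean U(mutant) / mean U(control) beside the uncorrected ratio, averaging within mice first and bootstrapping mice. Expect B − U to be similar between genotypes. Equal percentage losses would instead point to rundown or an effect on dopamine neurons. Describe the outcome as UK14,304-resistant D2 transmission, because suppression may be incomplete.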